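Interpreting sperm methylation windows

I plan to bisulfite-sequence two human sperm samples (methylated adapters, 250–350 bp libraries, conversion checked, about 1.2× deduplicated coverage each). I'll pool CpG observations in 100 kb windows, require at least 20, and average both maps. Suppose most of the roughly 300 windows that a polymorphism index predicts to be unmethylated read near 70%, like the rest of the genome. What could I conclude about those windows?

If I follow a sperm cell through collection, liquefaction and washing, I see little opportunity for its methylation to change. Its pattern was established earlier in development, and its compacted DNA is not being appreciably remethylated during a wait. Unmethylated DNA could look methylated if it escaped bisulfite, but reaching 70% would take a massive failure, which the conversion check would reveal.

I do wonder about the thin coverage, since 1.2× says little about any single CpG. However, a typical 100 kb window holds roughly a thousand CpGs, giving on the order of a thousand observations per sample from a few hundred fragments. Even allowing for correlation along each fragment, I estimate sampling error at a few percentage points. At the minimum of 20 observations it might be roughly 10 to 20 points, still far too little to move most of 300 unmethylated windows to 70%.

Could the methylated molecules come from somatic cells in the semen? Those would have to supply nearly all the DNA to lift an unmethylated window that high. Ordinary contamination would leave these windows well below the genomic background.

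I would conclude that most of the predicted windows are methylated at ordinary levels in these men's sperm, so the index does not reliably identify unmethylated sperm DNA at the 100 kb scale. They could still contain short unmethylated islands, and the measurement does not address oocytes or earlier germ cells, but low coverage would not explain away the disagreement.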